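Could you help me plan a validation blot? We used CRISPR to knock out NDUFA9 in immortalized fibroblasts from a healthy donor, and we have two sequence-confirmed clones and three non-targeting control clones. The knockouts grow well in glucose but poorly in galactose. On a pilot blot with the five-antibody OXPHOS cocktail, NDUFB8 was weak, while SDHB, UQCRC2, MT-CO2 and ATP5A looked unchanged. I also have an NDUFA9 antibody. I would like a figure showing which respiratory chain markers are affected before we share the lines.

Your cocktail is suitable for this job. I would distrust a normal MT-CO2 band in cells with a known or suspected mitoribosomal defect, because it can persist there despite real complex IV deficiency. Those cells need COX4 and enzyme measurements before complex IV is cleared. You have removed a structural subunit of complex I from healthy cells, however, and that directly explains a selective fall in NDUFB8. Go ahead with the standard workflow.

1. Grow both knockouts and all three controls in the same glucose medium. Harvest them at similar confluence on three separate occasions.

2. Lyse the cells with protease inhibitors, measure the protein concentration and load equal amounts. Use a short dilution series of control lysate to find a load within the linear range.

3. Follow the cocktail supplier's advice on sample heating. Avoid boiling, which can aggregate hydrophobic membrane proteins.

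4. Run knockouts and controls on the same gel, making sure the small proteins are well resolved. Transfer them and image a total protein stain.

5. Probe with the cocktail and collect unsaturated images. Probe a second membrane for NDUFA9 to confirm that the targeted protein is gone.

6. Divide each band's signal by the total protein in its lane, then divide that value by the control mean from the same membrane.

7. Plot each clone separately, showing all three harvests. Agreement between the two knockouts matters most, because an individual clone can have quirks unrelated to the edit. If they disagree, restore NDUFA9 expression to see which changes reverse.

If the repeats match your pilot, report that NDUFA9 loss lowers the complex I marker while the markers for complexes II to V are preserved. You can take the MT-CO2 band at face value for that statement and send out the lines with the figure.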